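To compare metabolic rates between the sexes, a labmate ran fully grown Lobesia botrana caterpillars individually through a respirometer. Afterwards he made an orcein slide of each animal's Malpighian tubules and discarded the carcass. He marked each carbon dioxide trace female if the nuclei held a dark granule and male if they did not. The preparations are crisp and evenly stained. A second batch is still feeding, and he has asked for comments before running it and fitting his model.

The traces are usable, but the male labels are not yet supported. The granule is sex chromatin, built from copies of the W chromosome. In L. botrana females it is easily seen in the third instar, dwindles or vanishes in the giant nuclei of the fifth, and appears in pieces in adults. His male group may therefore contain both sexes despite the excellent staining, which could blur a real metabolic difference.

The most useful change is to get independent evidence of sex for the second batch. After each recording, he should either dissect for testes or ovaries, or keep the caterpillar in a numbered cup and sex the pupa. Third instars are better for staining, but would answer a different metabolic question.

For the first batch, he should take these steps.

1. Reread many nuclei per slide, retaining the female label wherever a body recurs, however small.
2. Change every male label to undetermined. Searching smaller nuclei may reveal more females, but this fallback is untested, and finding nothing settles nothing.
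3. Make control slides from gonad-sexed fifth instars in the second batch, with a short Carnoy fixation and 1.5% lactic acetic orcein, and have them scored blind. Restore the male labels only if the known females dependably show a body.
4. Describe the batch as having a female fraction between F/N and (F+U)/N, where F counts females, U the undetermined and N every animal.
5. If no control male is positive, estimate that fraction as F/(N × s), with s being the proportion of control females detected. How often females are missed is not established, so he needs his own value.

That estimate cannot tell him which traces belong to the hidden females, and an even split would not vindicate the original labels. Unless the controls support those labels, the comparison between sexes should rest on the second batch.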